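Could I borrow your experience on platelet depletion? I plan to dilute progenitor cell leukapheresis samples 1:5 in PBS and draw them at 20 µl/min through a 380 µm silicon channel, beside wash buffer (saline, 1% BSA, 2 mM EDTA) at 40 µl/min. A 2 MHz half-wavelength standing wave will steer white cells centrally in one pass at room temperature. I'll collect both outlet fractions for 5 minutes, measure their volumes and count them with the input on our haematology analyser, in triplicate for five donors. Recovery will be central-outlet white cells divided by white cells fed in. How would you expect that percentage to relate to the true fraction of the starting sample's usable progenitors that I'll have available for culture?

The first thing I notice is that your analyser counts all white cells, while CD34-positive progenitors are only around 1% of a typical mobilised collection. For one recovery to stand in for the other, progenitors have to travel with the bulk and come out unharmed.

Would they travel with it? Sideways acoustic velocity scales with radius squared, along with density and compressibility contrast. Progenitors are roughly 7–10 µm across, as large as lymphocytes or a little larger, whereas platelets are 2–3 µm. That makes progenitors roughly ten times faster than platelets, placing them comfortably on the white-cell side of the separation. A weak field would favour monocytes and granulocytes, but it would also lose the plentiful lymphocytes, which you'd see in your side-outlet counts. When overall recovery is high, there is little reason for progenitors to be left behind.

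Could they be counted but no longer able to grow? Assuming a channel roughly 150 µm deep and a few centimetres long, 60 µl/min gives only a second or two in the field. Wall shear would be roughly 1 Pa or less, comparable to that in blood vessels. Cavitation is unlikely at 2 MHz and ordinary focusing amplitudes, and the cells gather at the pressure node. Several minutes at room temperature in albumin and 2 mM EDTA is routine handling for these cells. I can't see any of that removing an appreciable share of their colony-forming capacity.

The bookkeeping is sound too. Since you use measured volumes and divide by cells fed in, anything left in the tubing or chip already counts as a loss.

So I'd expect your percentage to be a good estimate of usable progenitor recovery from the volume processed. If you recover 95% of the white cells, plan on having roughly that fraction of the originally usable progenitors for culture.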